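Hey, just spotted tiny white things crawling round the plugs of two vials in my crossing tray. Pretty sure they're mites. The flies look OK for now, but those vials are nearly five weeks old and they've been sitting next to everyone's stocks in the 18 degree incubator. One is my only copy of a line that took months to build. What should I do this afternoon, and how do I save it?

Get both vials out of the incubator now, and move your precious line's adults onto fresh food today. These are probably food mites, which thrive in old vials, and the line is very likely to survive. Check under a scope: mites are rounded and slow, with eight legs as adults and often long hairs.

This afternoon, I'd do the following.

- Quarantine the whole tray away from other stocks, standing it in a shallow dish of soapy water, and tell everyone who shares the incubator.
- Pick 10 to 20 adults of both sexes under the scope, rejecting any with mites on their legs or bodies. Split them between two or three fresh vials with tight, dense plugs.
- Keep the original precious vial isolated separately as a backup. Bag the other and freeze it overnight before discarding, provided it is replaceable.
- Wipe the shelf, tray and bench with 70% ethanol, and clean or freeze your pad and brushes. Inspect neighbouring stocks, oldest first.

Then flip the rescued adults every two days, four or five times, at 25°C if the line tolerates it. This leaves mites behind faster than they can breed. Found the clean stock from the last vials, and keep the earlier ones quarantined until you see larvae in those.

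If adults are scarce, collect more as they emerge from the original, or brush pupae clean with water and move them to fresh food. If mites persist, collect embryos, dechorionate them for about two minutes in 50% household bleach, rinse well and put them on fresh food. Do this straight away if you see mites eating fly eggs.

Keep the line in quarantine for two clean generations, and check the incubator weekly for a month. After that, flip 18°C stocks about every four weeks, discard old vials promptly, and keep a second copy of this line somewhere else.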